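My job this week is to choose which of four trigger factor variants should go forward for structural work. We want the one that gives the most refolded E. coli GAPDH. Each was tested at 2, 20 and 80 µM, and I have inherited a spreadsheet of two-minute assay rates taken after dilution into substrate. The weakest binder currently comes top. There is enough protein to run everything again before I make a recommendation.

A GAPDH subunit can be almost fully folded on a chaperone and still give no signal until it assembles. Chaperone carried into the assay keeps recapturing subunits, so higher concentrations prolong the wait. Tighter binding could do likewise, which means this ranking may simply reward letting go quickly.

I need longer traces before choosing. I will pilot each variant at 80 µM, reading every 15 seconds for a provisional hour, until the slope levels off. Then I will run all samples with matched enzyme and dilution and plenty of substrate. Using each curve's own steepest sustained straight section, I get percent yield as 100 × (sample slope − blank slope)/(native slope − blank slope). Curves still accelerating need more time, and those limited by substrate or product give only lower bounds.

I will rank on yield and list the lags separately. I cannot assume that variants behave like wild type, so I will check that more enzyme at a fixed chaperone ratio shortens the lag, as assembly predicts.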